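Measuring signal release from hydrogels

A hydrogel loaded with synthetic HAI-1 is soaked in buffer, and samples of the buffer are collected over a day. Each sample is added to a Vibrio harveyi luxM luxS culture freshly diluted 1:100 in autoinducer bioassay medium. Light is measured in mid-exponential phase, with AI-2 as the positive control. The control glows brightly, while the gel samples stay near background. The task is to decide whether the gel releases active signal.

A verdict of "no release" could condemn a working gel. Under these conditions, even pure HAI-1 may give only about a thousandth of the light that AI-2 gives. Receptors that lack their signals keep phosphorylating the shared relay, which holds LuxR low.

Measure the samples by how much they enhance AI-2 instead.

1. Prepare wells with vehicle, sample, 0.1–0.25 µM AI-2, and sample plus AI-2. Run fresh D-HAI-1 and buffer from an unloaded gel in the same way.
2. Calculate R, the blank-corrected light divided by optical density.
3. Score enhancement when R(both) exceeds R(sample) + R(AI-2) − R(vehicle).

Expect 0.1 µM HAI-1 to roughly double the light. More may add nothing, so dilute samples serially before comparing them.

Overnight incubation changes the assay. The reporter still makes CAI-1, which builds up around stationary phase, so a bright late well may reflect two signals. That explanation has not been directly tested, and laboratories differ on how weak HAI-1 is alone. Read your own standards both early and late before judging the gel.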